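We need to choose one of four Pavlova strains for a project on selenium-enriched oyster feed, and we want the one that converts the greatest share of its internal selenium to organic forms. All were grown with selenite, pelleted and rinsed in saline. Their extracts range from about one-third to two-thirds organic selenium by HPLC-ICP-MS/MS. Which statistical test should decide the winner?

Reharvest before ranking them. Saline can leave selenite on cell surfaces, so a good converter with a sticky surface may look poor. Give each strain three cold centrifugal washes in 0.6 M NaCl and 2.4 mM NaHCO₃ containing 25 mM sodium phosphate, pH 7.5. This removes more external selenite while largely retaining organic selenium. Strains may respond differently, so compare cell extracts after one, two and three washes, with and without phosphate. Once selenite per cell plateaus and organic peaks stay steady, compare organic shares across replicate cultures by ANOVA.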